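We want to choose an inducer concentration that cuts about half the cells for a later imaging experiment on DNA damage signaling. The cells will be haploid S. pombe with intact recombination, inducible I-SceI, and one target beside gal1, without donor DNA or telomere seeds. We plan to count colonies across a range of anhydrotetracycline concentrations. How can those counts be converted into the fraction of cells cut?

A cut removes a colony only if the cell fails to recover. Let f be the fraction cut and r the probability that a cut cell forms a colony. Survival relative to uninduced cells is then

S = (1 − f) + fr, so f = (1 − S)/(1 − r).

The familiar estimate, f = 1 − S, assumes that r is zero. Beside gal1, near a dispensable end, r is close to one, likely because degradation runs about 20 kb inward to a repeat that recombines with another copy. S therefore stays near one at every dose, and dividing by 1 − r merely magnifies counting noise. A search for half survival would push the dose upward even when cutting was already efficient.

Use a signal that survivors carry. Place hph+ immediately distal to the target, induce at each dose without selection, and replica-plate colonies onto 100 μg/ml hygromycin. Calculate L as the sensitive fraction minus that of a no-enzyme control. Calibrate L against Southern blot measurements of cutting, using the induction time planned for imaging. Choose the concentration whose calibrated value corresponds to half the cells cut.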